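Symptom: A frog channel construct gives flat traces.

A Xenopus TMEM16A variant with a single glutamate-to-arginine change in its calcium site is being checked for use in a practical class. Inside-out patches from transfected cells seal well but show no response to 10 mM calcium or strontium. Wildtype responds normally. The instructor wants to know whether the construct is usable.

Likely cause: The mutation may disable activation by both ions while leaving the pore functional.

Remedy: Select an activator for its tolerance of the mutation, however weak on wildtype. In mouse TMEM16A, cadmium opens such mutants without added cysteines, despite being about 1,000-fold weaker than calcium on wildtype. Transfer to frog is uncertain, so first screen cadmium alongside other ions on both constructs. If suitable, apply 10 mM CdCl₂ last, chelator-free. Reversible current that untransfected patches lack indicates working channels. Continued silence is inconclusive.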